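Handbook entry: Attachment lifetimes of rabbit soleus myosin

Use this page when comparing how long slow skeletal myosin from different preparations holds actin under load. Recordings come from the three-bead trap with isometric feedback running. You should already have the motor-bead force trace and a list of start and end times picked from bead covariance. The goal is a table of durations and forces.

1. Check every gap first, because feedback recordings can show brief covariance rises without detachment.
2. Merge neighboring events only when the gap is under twice the covariance window and motor-bead force does not regain its unbound baseline. Requiring both protects real rebindings.
3. Only afterward, remove short events and measure the rest. Filtering cannot repair fragments, which understate lifetime and force.
4. Confirm on the traces that load persists across merges, since this working rule comes from cardiac myosin. Near-zero force or slow feedback makes the decision uncertain.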